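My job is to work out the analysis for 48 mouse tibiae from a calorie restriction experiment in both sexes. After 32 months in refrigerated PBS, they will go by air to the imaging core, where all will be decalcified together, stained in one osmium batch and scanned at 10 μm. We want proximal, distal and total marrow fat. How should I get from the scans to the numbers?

Batch variation in staining is the obvious worry, but there will be only one batch. What gives me more pause is the long interval, and the journey, between collecting these specimens and measuring what is inside them. A count of what remains in an enclosure cannot distinguish one that held little from one that leaked.

Tibiae with this history can rupture through the proximal cortex and shed marrow, though the roles of storage and flying are unproven. Thresholding would call such a bone lean, and restricted mice could seem to have gained no fat. Dividing by marrow volume would not rescue me, since the emptied cavity stays in the denominator. Nor would good distal staining clear a bone, because that region keeps its fat.

Cortical integrity therefore gets scored first. Blind to diet, I will view every bone's cross-sections with contrast set for the decalcified wall, and label it intact or ruptured before interpolated contours can bridge a gap. A rupture means a split with missing or escaping marrow. Sparse stain or a narrow vascular canal doesn't qualify.

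Then I will divide the cavity at the tibia-fibula junction, apply one threshold, and compare ruptured with intact bones by region within each sex and diet. Proximal and total results will rest on intact bones. I will keep a ruptured bone's distal value if that region is undamaged and the comparison agrees, and report sample sizes per region.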